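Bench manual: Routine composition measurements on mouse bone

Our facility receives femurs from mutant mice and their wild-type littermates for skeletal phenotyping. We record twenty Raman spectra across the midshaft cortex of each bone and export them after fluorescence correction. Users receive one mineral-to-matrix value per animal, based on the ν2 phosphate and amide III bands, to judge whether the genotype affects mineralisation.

Give the organic shoulder near 393 cm⁻¹ its own Gaussian, and leave that Gaussian out of the mineral total. The shoulder occupies about 380–410 cm⁻¹ and merges into ν2, so integrating the region flatters any poorly mineralised mutant.

1. Level any remaining background with a line between 370–378 and 495–505 cm⁻¹. An anchor on the shoulder, or on the organic band at 520–545 cm⁻¹, lifts the line and erases phosphate.

2. Crop to 375–500 cm⁻¹. The fit must see the whole shoulder to separate it.

3. Build a template from the mean spectrum using five non-negative Gaussians. Allow the organic centre to move within 388–397 cm⁻¹, and seed the others at 420, 430, 450 and 460 cm⁻¹. Limit their widths, because a broad phosphate component can reclaim the shoulder.

4. Apply the template to every spectrum, permitting only small changes in centre and width. This stops noise from shuffling area between components.

5. Add up 1.0645 × height × full width at half maximum for the four phosphate components, divide by the amide III area, and average per mouse. Report no individual component, since they serve only to trace the envelope.

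6. Inspect the residuals at 380–410 cm⁻¹, rerun with different seeds, and plot organic area against amide III. Flat residuals, a steady total and a clear correlation indicate a sound separation.

7. Run controls when spare bone is available, as the method is not well established for mice. Hypochlorite-deproteinised bone should fit without the organic component. EDTA-demineralised bone, scaled by amide III, shows what matrix signal the fit misses.

8. Save the ν1 width, because a drop in crystallinity enlarges ν2 relatively.

9. Use a 410–460 cm⁻¹ integral over the step 1 baseline only when fits will not settle. Warn the user that matrix may still supply a tenth or more of that area, and apply no fixed correction.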